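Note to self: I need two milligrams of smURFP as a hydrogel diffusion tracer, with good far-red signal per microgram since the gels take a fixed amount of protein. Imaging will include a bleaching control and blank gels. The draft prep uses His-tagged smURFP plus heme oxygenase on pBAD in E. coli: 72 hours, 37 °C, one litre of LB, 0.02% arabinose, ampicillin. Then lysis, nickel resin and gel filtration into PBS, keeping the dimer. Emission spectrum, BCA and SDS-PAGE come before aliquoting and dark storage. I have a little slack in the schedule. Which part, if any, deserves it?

Two milligrams by BCA will count every smURFP molecule alike, whether or not it carries a chromophore. The protein only becomes fluorescent after attaching biliverdin, and in your culture that supply depends on the cells making heme and the oxygenase converting it. Protein synthesis can outrun both. Coexpression and 72 hours of incubation help, but they do not ensure full loading, so there is a real risk that much of your purified protein will be dark. With a fixed protein mass per gel, you cannot compensate by adding more.

Your planned measurements would mostly miss this. Empty and loaded protein both bind nickel, can both run as dimers, and look essentially the same on a stained gel. The emission spectrum would have the right shape because only the fluorescent molecules contribute. Even a convincingly coloured pellet would show only that some chromophore is present.

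The other places to spend time look less rewarding. Two milligrams is a modest demand on a litre of culture, even if ampicillin selection fades during the long incubation. Aggregates and fragments would distort diffusion, but keeping the dimer peak and running SDS-PAGE address those. Bleaching and gel background already have their controls.

Fortunately, smURFP attaches biliverdin without an enzyme, so you can fill vacant sites after purification. Two milligrams contains only about 130 nanomoles of subunits, so a severalfold excess takes well under a milligram of biliverdin. The convenient point is between the nickel resin and gel filtration, because the column you already plan to run will then remove free pigment.

Spend the slack there. Incubate a small portion of the nickel eluate overnight in the dark with roughly a threefold molar excess of biliverdin, and compare its fluorescence with an equal portion given solvent alone, diluting both enough that pigment absorption does not distort the reading. If the signal rises appreciably, treat the whole batch the same way before gel filtration. If it stays level, extra biliverdin has little to offer, and you can finish the prep as drafted.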